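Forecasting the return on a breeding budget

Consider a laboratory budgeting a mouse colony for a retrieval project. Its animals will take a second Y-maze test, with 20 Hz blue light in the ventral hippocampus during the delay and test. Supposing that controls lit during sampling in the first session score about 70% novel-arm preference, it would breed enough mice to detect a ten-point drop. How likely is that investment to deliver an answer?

A forecast built on 70% would fund a colony unlikely to answer anything. Under the second session's conditions, even opsin-free mice score around 50%, probably because of the light and less plausibly because of retesting. Extra breeding cannot supply the missing preference.

Budget first for tethered, opsin-free pilot mice with the intended maze history and schedule, comparing laser on with laser off. Release the colony funds only if illuminated controls clearly beat chance, and derive animal numbers from their variability and margin above 50%.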